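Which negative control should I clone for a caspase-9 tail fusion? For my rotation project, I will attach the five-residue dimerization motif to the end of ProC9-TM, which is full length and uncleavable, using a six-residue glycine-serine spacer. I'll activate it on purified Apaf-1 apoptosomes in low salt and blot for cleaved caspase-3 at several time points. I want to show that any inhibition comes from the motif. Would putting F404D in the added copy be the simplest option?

Clone a scrambled tail. Take the same five amino acids as in the native motif, put them in a different order, and leave your spacer as it is.

F404D is easy to make, but it won't behave as a negative control in your assay. It does destroy the interface in the enzyme proper. Placed in the added copy, it nevertheless leaves a tail that blocks apoptosome-bound ProC9-TM entirely. You would see no caspase-3 processing with either fusion and couldn't tell whether the motif mattered. With a scrambled tail, processing stays at the level seen without any tail, which shows that the enzyme tolerates an extension.

For the blot, set up unfused ProC9-TM, the native fusion and your scrambled fusion at 100 nM apiece. Use one apoptosome mix and one buffer, and sample all three on the same schedule. Check that the cleaved caspase-3 band builds up equally in the unfused and scrambled reactions and is suppressed by the native tail. Present those three time courses together as your evidence of specificity.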